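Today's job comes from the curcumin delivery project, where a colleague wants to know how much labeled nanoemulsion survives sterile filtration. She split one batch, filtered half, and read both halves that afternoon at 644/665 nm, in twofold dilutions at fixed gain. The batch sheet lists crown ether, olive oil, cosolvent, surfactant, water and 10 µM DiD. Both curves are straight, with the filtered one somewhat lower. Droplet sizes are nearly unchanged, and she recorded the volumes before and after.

Two DiD curves with a gap between them, on a curcumin project, make me check what is in the droplets. When curcumin shares the oil layer with DiD, it lowers the fluorescence however far apart their spectra look. If these were loaded and unloaded preparations, I could not treat the gap as missing material, and I would want matched pairs and probably DiR.

The batch sheet has no curcumin on it, however, nor any other drug. Both samples are halves of the same preparation, with the same oil content and age. Nothing was loaded that could dim one of them, so the unfiltered half is a proper standard.

That leaves a routine recovery calculation. I will subtract the water blank, fit signal against relative concentration for each half, and divide the filtered slope by the unfiltered slope. This gives the fraction of the original concentration remaining. Multiplying by volume collected over volume applied gives total recovery. I will send her both figures and describe the shortfall as labeled emulsion lost during filtration.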